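A test that recognises one local feature can overlook versions of its target that don't present it. PCR tests for papillomavirus integration, for example, look for disruption of one short viral region. When the genome breaks elsewhere, the region amplifies normally and the integration is scored as absent.

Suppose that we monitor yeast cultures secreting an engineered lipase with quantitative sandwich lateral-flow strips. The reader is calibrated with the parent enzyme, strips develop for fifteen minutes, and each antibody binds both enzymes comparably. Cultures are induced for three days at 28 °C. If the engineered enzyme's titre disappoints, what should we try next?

Like an unexpected breakpoint, the engineered lipase may register poorly, and weeks could go into improving an adequate culture. Here recalibration may suffice, without new recognition sites. Sandwich ELISAs can misread variants about fourfold despite comparable affinities and linear dilution, possibly because one antibody's binding alters the other's epitope. For strips this remains a suspicion, so test it before changing induction.

1. Purify both enzymes from the same yeast process and quantify them by A280.
2. Run dilution series of both in spent, lipase-free medium.
3. Divide apparent by known concentration. A weak response should give a ratio below one.
4. Reread each culture against its own enzyme, and adjust production only if the shortfall persists.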